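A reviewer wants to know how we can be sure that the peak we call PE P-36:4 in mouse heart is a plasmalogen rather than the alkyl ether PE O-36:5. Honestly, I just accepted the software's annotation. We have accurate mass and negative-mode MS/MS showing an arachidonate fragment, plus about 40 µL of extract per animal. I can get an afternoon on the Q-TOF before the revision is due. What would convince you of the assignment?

Selective loss of the peak after mild acid treatment would convince me. Acid cleaves a plasmalogen's vinyl ether but spares an alkyl ether. Your assignment is likely in heart, but these isomers share both the accurate mass and the arachidonate fragment.

Pool a few microlitres per animal and dry two 10 µL portions in glass vials. In a fume hood, invert one over a few drops of concentrated HCl for five minutes, exposing it only to vapour. Clear the fumes with nitrogen, redissolve both identically and run your usual method. Rehearse beforehand on a plasmalogen standard.

The peak should largely disappear while diacyl PE, such as PE 38:4, survives. A rise in LPE 20:4 strengthens the case. If diacyl PE falls too, shorten the exposure. If your peak persists when the standard disappears, it is probably the alkyl ether, and partial loss suggests a mixture.

That same afternoon, collect positive-mode MS/MS of m/z 724.53 from the untreated portion, starting around 20 to 30 eV. Fragments at m/z 364.26 and 361.27 support PE P-16:0/20:4. This is also your best fallback if the acid test misbehaves, ideally with a retention time match to the authentic standard.

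Send the reviewer the paired chromatograms and annotated spectrum. If they remain ambiguous, report PE O-36:5/P-36:4.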